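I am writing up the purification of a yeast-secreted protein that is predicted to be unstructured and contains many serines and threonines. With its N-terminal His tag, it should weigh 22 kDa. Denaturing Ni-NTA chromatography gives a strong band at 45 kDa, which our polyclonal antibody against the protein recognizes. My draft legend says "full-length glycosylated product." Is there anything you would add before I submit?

Change the legend to "antibody-reactive species, apparent mass 45 kDa, possibly truncated." Host proteases readily clip unstructured chains, and O-glycans can make a fragment run well above the whole protein's calculated mass. Denaturing capture does not establish that the tag survived, because tagless pieces can copurify, probably through clustered native histidines. Check your sequence for these.

Next, probe duplicate lanes for tag and target, and look for small tagged pieces near the dye front. Have the main band Edman sequenced. Restore "full-length" only if the start is correct and you also have evidence for the C terminus.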